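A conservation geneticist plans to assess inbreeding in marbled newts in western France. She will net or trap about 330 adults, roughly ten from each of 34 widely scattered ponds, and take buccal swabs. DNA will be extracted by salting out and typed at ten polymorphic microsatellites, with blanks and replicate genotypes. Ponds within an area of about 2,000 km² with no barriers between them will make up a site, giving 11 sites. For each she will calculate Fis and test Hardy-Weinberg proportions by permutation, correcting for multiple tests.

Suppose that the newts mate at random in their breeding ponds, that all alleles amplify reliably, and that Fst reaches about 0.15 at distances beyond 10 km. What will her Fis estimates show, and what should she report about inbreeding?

Her site-level Fis estimates will be mostly positive, roughly 0.1, and several sites may depart significantly from Hardy-Weinberg proportions. She should not report this as evidence of inbreeding, because pooling the ponds will produce it even with random mating.

The deciding question is whether a site is small enough to be one breeding population. An area of 2,000 km² is about 45 km across, so its three or so widely scattered ponds will usually be more than 10 km apart, where Fst is about 0.15. The absence of barriers does not help, since distance alone separates animals that disperse so little.

Combining ponds with different allele frequencies gives fewer heterozygotes than the pooled frequencies predict, which is the Wahlund effect. With three equally sampled ponds, the deficit should be roughly two-thirds of 0.15. It will tend to appear across loci and be larger at sites with more divergent ponds, so ranking sites by Fis would also mislead. Blanks, replicate genotypes and multiple-test correction cannot remove it, because the deficit is really present in the pooled sample.

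She should calculate Fis within ponds, or use a hierarchical analysis of individuals within ponds within sites. Ten newts give a noisy estimate for any one pond, but the average over 34 ponds should be close to zero. Her report should describe substantial differentiation among ponds, with no evidence of nonrandom mating within them.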